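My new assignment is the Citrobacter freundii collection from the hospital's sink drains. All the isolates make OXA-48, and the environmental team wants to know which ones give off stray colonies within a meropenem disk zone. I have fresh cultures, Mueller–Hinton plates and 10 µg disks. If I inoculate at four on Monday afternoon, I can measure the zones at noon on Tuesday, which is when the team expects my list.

I need to book Wednesday at eight as well, which is hour 40. These producers can look clean overnight and show colonies later, so Tuesday's empty zones stay undetermined. I will measure, photograph and reincubate them.

To address drug decay, I will carry a susceptible control and meropenem–avibactam disks through to Wednesday, repeating the run if the control zone grows colonies. Citrobacter colonies inside a meropenem zone on either day count as positive. Only zones empty on Wednesday are screen-negative. Support for this timing is limited, so I will confirm by population analysis profiling.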